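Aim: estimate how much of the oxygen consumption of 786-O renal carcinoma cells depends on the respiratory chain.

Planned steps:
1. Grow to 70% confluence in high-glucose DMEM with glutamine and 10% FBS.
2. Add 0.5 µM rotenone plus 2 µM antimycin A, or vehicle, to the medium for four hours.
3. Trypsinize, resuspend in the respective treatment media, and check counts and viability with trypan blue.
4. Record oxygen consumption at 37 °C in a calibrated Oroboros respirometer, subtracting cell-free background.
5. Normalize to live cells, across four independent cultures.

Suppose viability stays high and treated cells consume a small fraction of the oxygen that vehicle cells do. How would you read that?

Rotenone blocks complex I and antimycin A blocks complex III, so together they should stop nearly all electron flow to cytochrome oxidase, including that entering through complex II. What needs weighing is whether anything else in the procedure could lower oxygen consumption in the treated cells.

Cell death or energy collapse over four hours is one candidate. However, 786-O cells lack functional VHL and are strongly glycolytic, and high-glucose medium should sustain their ATP supply over that period. High viability and normalization to live cells further weaken this explanation. Four hours does allow some secondary metabolic change, which could shift other oxygen-consuming enzymes, but that is unlikely to account for a large fall.

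Inhibitor washout during harvesting is covered by resuspending in the treatment media, and would shrink the difference anyway. Both compounds can stick to respirometer chambers, but carryover would suppress the vehicle rate, again narrowing the gap rather than creating it. Trypsinization may alter absolute rates, although both groups undergo it. Oxygen use by the sensor and medium matters when the remaining rate is small, and your cell-free subtraction addresses that.

Nor does the glycolytic character of these cells conflict with the result. They can respire modestly while still using most of their oxygen at the respiratory chain. Your measurement concerns that share, and doesn't say how much of their ATP comes from mitochondria.

I would go ahead as planned and read the result at face value: most oxygen consumption by these cells, measured in suspension in this medium, depends on the respiratory chain. One minus the treated-to-vehicle ratio estimates that fraction, and the remainder approximates consumption outside the chain. I am confident in that reading, though less sure of the exact size of the small remainder.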